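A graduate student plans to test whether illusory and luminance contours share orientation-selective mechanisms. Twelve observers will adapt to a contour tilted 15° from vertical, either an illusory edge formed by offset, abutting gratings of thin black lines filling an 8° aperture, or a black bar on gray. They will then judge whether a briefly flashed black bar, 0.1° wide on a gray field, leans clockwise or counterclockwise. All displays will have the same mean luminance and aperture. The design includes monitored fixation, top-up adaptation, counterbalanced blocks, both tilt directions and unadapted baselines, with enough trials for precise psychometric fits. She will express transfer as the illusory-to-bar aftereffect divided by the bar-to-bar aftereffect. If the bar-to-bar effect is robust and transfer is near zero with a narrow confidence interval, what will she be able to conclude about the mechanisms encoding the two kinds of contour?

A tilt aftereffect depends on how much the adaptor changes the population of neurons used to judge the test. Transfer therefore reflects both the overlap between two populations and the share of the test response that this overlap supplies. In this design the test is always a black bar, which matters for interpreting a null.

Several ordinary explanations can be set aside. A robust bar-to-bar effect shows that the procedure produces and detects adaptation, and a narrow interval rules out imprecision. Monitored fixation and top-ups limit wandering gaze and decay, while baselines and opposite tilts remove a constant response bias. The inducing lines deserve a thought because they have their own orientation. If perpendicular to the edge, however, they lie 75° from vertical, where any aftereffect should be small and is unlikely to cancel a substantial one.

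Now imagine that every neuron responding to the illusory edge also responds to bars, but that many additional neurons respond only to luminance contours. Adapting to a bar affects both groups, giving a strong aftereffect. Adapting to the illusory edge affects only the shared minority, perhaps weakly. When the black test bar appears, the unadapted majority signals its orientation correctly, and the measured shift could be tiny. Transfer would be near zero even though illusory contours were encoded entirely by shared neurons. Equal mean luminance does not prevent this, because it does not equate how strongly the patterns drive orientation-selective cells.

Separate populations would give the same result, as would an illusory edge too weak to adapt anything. Before choosing among those accounts, though, I should compare the whole displays. The illusory adaptor fills 8° with lines, and they all vanish when the test appears. The bar adaptor shares its gray field with the test. If adaptation depends partly on the surrounding texture, as is plausible given how strongly surrounds modulate orientation responses, her numerator suffers a penalty that her denominator escapes. Even an effective adaptor acting on shared neurons could then give a ratio near zero.

So she could say only that little transfers to a bar on gray, which does not establish separate mechanisms.

The useful addition is a test bar on continuous lines copied from the inducers, with the offsets removed so that no illusory edge remains. She should compare its aftereffect with the one on gray, subtracting a baseline measured on each background. A version with the lines stopping short of the bar, their ends jittered, would check that intersections are not responsible. Transfer that emerges among matching lines would support some sharing and show that the adaptor was effective after all.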